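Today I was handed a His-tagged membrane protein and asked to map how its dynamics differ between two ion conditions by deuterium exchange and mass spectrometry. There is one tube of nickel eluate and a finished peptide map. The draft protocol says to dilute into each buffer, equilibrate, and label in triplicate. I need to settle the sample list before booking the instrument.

What else is in that tube? Imidazole will reach both samples equally, but subtraction removes its effect only if both states respond equally. I know it can increase serotonin transporter exchange in K+, including TM10 and the TM12/C-terminal helix, while leaving the Na+ state largely alone. That is just one protein in detergent, so I must test mine. Triplicates would only repeat any bias.

I'll calculate residual imidazole and sodium at equilibration and labeling by dividing eluate concentrations by cumulative dilution. Then I'll gel-filter into each buffer, preserving detergent and lipids, and check ligand binding.

My list needs four conditions: both ions, each with and without imidazole returned at those levels and the same pH. Checking only the reference ion could falsely reassure me.

For each peptide and time, I'll take the between-ion difference with imidazole and subtract the difference without it. That bias has standard error √Σ(s²/n), using each condition's standard deviation s and n independent replicates. I'll credit the ions only with differences that exceed replicate error without imidazole, ideally at neighboring times.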